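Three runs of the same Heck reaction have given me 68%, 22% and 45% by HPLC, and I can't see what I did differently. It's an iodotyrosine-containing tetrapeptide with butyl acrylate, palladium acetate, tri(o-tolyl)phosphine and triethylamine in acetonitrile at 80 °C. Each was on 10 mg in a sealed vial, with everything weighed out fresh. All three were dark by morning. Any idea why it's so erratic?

My best bet is the catalyst weighing. On 10 mg of peptide, 5 to 10 mol% palladium acetate is only about 0.15 to 0.3 mg, so an ordinary analytical balance could give you quite different loadings and ligand ratios each time. Weigh at least 5 mg of palladium acetate, make a fresh stock in degassed acetonitrile, and dispense 10 mol% by syringe. Dose 20 mol% phosphine from its own stock, using DMF if it dissolves poorly.

Next comes oxygen, since a sealed vial can hold more than enough to oxidise that little phosphine and let the palladium precipitate early. Degas the solvent and flush the vial with argon before adding the triethylamine and acrylate. Darkness by morning tells you little, because successful Heck reactions darken too, but black solid within the first hour alongside stalled conversion is telling.

The other candidate is a changing reaction mixture, either because volatiles escape or because the peptide never fully dissolves. Use a small vial with a new PTFE-lined cap, mark the liquid level, and keep to about 0.3 mL with 5 equivalents of acrylate and 3 of base. Add DMF if solid peptide remains when hot.

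Check your existing traces first. Leftover iodopeptide in the poor runs points to too little active catalyst or lost reagents, whereas deiodinated or doubly alkylated material points to side reactions. If peptide is simply missing, suspect precipitation or sampling, and dissolve the whole mixture in DMF with an internal standard before analysis.

Then run three 3 mg reactions side by side from the same stocks at the same concentration, sampling at one hour, four hours and overnight. Agreement within about five points means you have fixed it. If they still stall, drop the phosphine, which aryl iodides generally don't need, and use one equivalent of tetrabutylammonium chloride with sodium bicarbonate in DMF at 60 to 80 °C to help keep the palladium active.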